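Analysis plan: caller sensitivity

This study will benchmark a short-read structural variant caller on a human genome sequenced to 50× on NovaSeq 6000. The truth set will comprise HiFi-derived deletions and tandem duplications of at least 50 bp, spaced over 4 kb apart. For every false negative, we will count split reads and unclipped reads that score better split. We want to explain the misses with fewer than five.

Causes will be assigned from two further measurements. Low counts alone cannot show that a junction matches the reference, since approximately three quarters of such duplications are distinguishable and typically lack accurately sequenced junction reads.

**Alleles.** We will cluster HiFi reads by summed indel length, counting indels of at least 10 bp, and assemble the size-matched cluster with SPOA and 2 kb flanks. Acceptance will require exactly one structural variant, within 100 bp of the expected size, at least three spanning reads with under 0.1% error and no indel over 10 bp, and one haplotype without calls against the consensus.

**Distinctiveness.** Expected support (ES) will be the proportion of read-length breakpoint windows scoring higher against the variant-bearing reference than against the original.

**Clean coverage.** After BWA-MEM mapping to each allele, we will count breakpoint-crossing reads with no mismatches or indels.

**Interpretation.** For each variant type, a few dozen misses will be compared with supported variants. ES below 0.3 will indicate a need for longer reads. ES of 0.5 or more with under five clean reads will prompt an allele recheck, then inspection for noisy, absent or mismapped reads. When both measures are high, we will examine aligner and caller thresholds.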